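Can a system at rest tell you what it will do under load? Bonds anchoring a vesicle to another membrane can seem frozen, because a bleached patch of them never regains its fluorescence. Yet when an osmotic shock forces water blisters between the membranes, those bonds slide aside intact.

Likewise, a mutant of the force-sensing channel PIEZO1 can ignore the drug Yoda1 in resting cells, while the drug still prolongs its currents during stretch. Both quiet tests omit the force that exposes the behaviour.

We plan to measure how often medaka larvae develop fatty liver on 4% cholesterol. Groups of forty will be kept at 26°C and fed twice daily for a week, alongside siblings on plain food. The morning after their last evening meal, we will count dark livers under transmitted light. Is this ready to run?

Larvae with a recent meal behind them are another unloaded system, and may hide a response as the undisturbed bonds and channels do. Their load would be living on reserves, although the resemblance is one of logic only. In cholesterol-fed zebrafish larvae, a day's fast adds little, whereas two days darken nearly every liver. Our overnight gap could therefore undercount affected medaka. That remains a suspicion in this species, and starvation can itself make livers fatty, so run a pilot first.

1. After the last meal, put larvae from both diets into individual wells of food-free water.
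2. Image each at 0, 24 and 48 hours with fixed lighting.
3. Check that controls stay clear, and confirm fat in some dark livers with Oil Red O.
4. Schedule a 48-hour fast for the full experiment, unless another time separates the diets better.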